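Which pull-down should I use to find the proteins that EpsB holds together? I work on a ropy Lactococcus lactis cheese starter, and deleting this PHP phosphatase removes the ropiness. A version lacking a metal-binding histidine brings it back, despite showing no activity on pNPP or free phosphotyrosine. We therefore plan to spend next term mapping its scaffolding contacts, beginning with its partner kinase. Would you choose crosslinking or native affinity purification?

People commonly certify a mutant as dead using small substrates, but those can exaggerate the defect. Your variant might still dephosphorylate the kinase, leaving you no evidence for a scaffold. The precedent is slim, so check directly before choosing either pull-down. Incubate phosphorylated kinase for two hours with your variant, a motif III arginine-to-alanine mutant, wild type, or buffer. Blot for phosphotyrosine relative to total kinase. Pursue scaffolding only if a mutant matches buffer while wild type removes the signal, and then restores ropiness with the cellular kinase still hyperphosphorylated.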